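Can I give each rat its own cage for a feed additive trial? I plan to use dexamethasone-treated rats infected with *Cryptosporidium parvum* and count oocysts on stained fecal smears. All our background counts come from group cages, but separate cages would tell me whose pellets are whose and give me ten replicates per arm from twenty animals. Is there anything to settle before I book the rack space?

Keep the rats in equal-sized groups until you have seen what singly housed controls shed. In dexamethasone-immunosuppressed mice, isolation makes *C. parvum* shedding less frequent and cuts counts several-fold to tens of times. Nobody knows why. Rats may or may not behave alike, but if they do, your additive would have little to reduce.

You can still tell whose pellets are whose. Mark the rats, collect directly or during a few minutes in a clean container, and average each animal's counts over several days.

Randomize whole cages, several per arm, and compare cage means, because cagemates are not independent. Multiply your ordinary sample size by 1 + (m − 1)ρ, where m is rats per cage and ρ is the within-cage correlation in your grouped controls.

To test separate caging, add six to eight single infected controls alongside at least three grouped control cages. Randomize from one shipment, use one oocyst batch, and count blind through the peak. Switch only if the singles reliably shed enough to reveal your target effect. If it is borderline, stay with groups and repeat the check.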